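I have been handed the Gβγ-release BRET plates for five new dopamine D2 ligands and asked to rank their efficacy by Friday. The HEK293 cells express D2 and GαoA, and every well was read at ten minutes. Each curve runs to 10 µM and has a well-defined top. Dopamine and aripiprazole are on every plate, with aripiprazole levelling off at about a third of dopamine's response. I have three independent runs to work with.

Can I rank these by their maxima? That fails when D2 couples to GαoA so efficiently that slight activation saturates the sensor. Even very weak agonists then reach 95-100% of dopamine, and I would need a less amplified readout, such as Gαi1 activation, to separate them. Labs have had mixed results on this, so the thing to check is the partial agonist control in these particular cells.

Aripiprazole reaches only about a third of dopamine's response. If weak activation were filling the sensor, it would be up alongside dopamine. This assay plainly has room to show partial agonism, so the usual analysis applies.

I will subtract vehicle, fit each curve to a logistic equation with its maximum free, and express that maximum as a percentage of dopamine's on the same plate. Then I will average across the three runs and rank the ligands with confidence intervals, leaving any that I cannot distinguish as ties. I need no extra assay, and Friday's report will give the ranking for these cells at ten minutes.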